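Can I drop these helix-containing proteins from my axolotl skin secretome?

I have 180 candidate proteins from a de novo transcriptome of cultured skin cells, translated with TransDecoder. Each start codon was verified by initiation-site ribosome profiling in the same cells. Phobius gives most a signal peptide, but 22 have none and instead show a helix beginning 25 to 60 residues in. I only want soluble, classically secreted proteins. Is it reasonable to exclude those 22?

A signal peptide prediction depends on the sequence beginning where the real protein begins. When a start is only a computational guess, TransDecoder may have added upstream residues, and Phobius can then mistake the displaced signal peptide for a transmembrane helix. In that situation, you would trim to the nearest methionine upstream of the helix and rerun Phobius before excluding anything.

Your starts, however, were verified by ribosome profiling in the same cells. The residues ahead of those helices belong to the proteins, so there is nothing to correct. Cutting them off could make real membrane anchors resemble signal peptides and put false entries on your list.

So yes, exclude the 22 and filter in the usual way. Keep the proteins with a predicted signal peptide, and remove any of those that also have a transmembrane helix. Describe the result as the predicted soluble, classically secreted subset of your candidates, and list the 22 as probable membrane proteins. State in your methods how the start codons were established.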